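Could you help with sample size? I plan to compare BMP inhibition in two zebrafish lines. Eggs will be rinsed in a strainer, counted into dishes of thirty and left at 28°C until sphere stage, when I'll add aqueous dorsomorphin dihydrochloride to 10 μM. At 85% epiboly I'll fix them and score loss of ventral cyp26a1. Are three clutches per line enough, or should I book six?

Before counting clutches, notice that nothing in your schedule opens the specimen to the solution. An unbroken outer layer can suppress a response in every replicate alike, so repetition won't reveal the bias. Gently isolated plant hairs, for instance, stay pale in a brief pectin stain, probably because dye enters undamaged cells slowly.

Your embryos will still be inside their chorions. Both lines could barely respond, hiding a real difference even with six clutches.

Dechorionate before dosing. This salt reportedly dorsalizes intact embryos much more weakly, probably through limited access, though the evidence comes from one laboratory. At about 3 hours, treat all groups, including water controls, with 0.5 mg/mL pronase until the first chorions collapse. Wash three times in E3, keep the embryos submerged on 1% agarose, and prepare spares. Dose at 10 μM as planned, expecting moderate dorsalization. Start with three clutches per line handled this way, and use their variation to set the final number.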